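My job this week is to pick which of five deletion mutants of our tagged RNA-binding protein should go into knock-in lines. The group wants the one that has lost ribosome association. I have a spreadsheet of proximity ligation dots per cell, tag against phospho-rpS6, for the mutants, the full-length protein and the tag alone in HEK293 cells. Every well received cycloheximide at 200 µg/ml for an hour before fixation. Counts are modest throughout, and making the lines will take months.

I can't choose from this sheet yet. An hour at that dose can remove much of the signal from a protein that needs active translation, even with ribosomes held on mRNA. It can also induce eIF2α phosphorylation, which marks initiation arrest. Treating every well alike doesn't rescue the ranking, because the full-length reference may have lost the very association I am mapping.

First I'll repeat full-length and tag-only cells with vehicle, with the old treatment, and with cycloheximide at 100 µg/ml for 15 minutes at 37 °C, fixing promptly. Retention is (treated − tag-only)/(vehicle − tag-only), in dots per cell. Sister wells will go to blots for phosphorylated and total eIF2α, plus the tag and phosphorylated and total rpS6, since epitope levels affect counts.

The short pulse is supported by only one protein, so I'll require retention near one and baseline eIF2α phosphorylation. Failing that, I'll fix without drug. Then I'll recount all five mutants under the accepted condition and nominate one that loses signal despite normal expression.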